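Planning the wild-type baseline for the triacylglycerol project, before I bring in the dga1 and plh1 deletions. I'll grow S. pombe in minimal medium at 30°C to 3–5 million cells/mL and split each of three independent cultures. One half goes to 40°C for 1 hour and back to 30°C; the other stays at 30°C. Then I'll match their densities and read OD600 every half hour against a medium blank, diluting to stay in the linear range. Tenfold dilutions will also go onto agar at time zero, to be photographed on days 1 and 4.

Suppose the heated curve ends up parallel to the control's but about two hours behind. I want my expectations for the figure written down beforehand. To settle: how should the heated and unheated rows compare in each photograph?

Optical density tracks viable growth only when most of the scattering cells are alive, which heating could undermine. Dead cells could make regrowth from survivors look like a pause. The delay limits that possibility, however. With a doubling time of roughly three to four hours in minimal medium, two hours corresponds to a 1.4- to 1.6-fold difference. Even if death explained all of it, about 60–70% would have survived, whereas 90% killing would cost ten hours or more. Wild-type S. pombe generally tolerates an hour at 40°C, so reversible arrest is the likelier explanation.

Spotting at matched OD also assumes similar cell numbers per unit of turbidity. Heat can alter cell size and septation, but one hour should produce a difference far smaller than a tenfold dilution step.

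On day 1, growth should be visible mainly in the densest spots, with the heated row slightly fainter and its microcolonies smaller. The difference will be well under one dilution step and may be hard to photograph. By day 4, the rows should look essentially alike, reaching the same final dilution with similar colony numbers, because dense spots saturate and two hours matters little to colony size. That pattern supports a transient delay without major killing, although tenfold spots cannot exclude modest losses.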